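Dear student,

A physical chemist watching an oil-water interface stiffen would naturally assume that nanoparticles from the oil were lodging in it. Yet particles can simply sink onto an interface that repels them, probably after dissolved water makes them clump. The instrument registers sediment as film. Any measurement blind to that difference exaggerates incorporation, which brings me to your plan.

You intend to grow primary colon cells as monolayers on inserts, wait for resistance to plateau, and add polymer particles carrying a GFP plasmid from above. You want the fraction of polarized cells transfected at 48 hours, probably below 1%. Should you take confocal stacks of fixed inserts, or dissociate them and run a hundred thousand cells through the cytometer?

The cytometer knows as little about position as the chemist's instrument. Your sheet is the interface, and any unpolarized cells stranded on it are the sediment, first in line for the dose and invisible to a resistance meter. If they made up 2% of the culture and a fifth expressed GFP, you would report 0.4% without having reached one polarized cell. For colon cultures and polymers this is only a suspicion, but imaging can settle it.

Take the stacks, with steps of at most 1 µm, staining nuclei, ZO-1 and E-cadherin. In orthogonal views, ask whether each green cell shares its neighbours' junctional belt or sits above it, and keep two tallies. About 100 integrated positives give ±20% relative precision.

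Unlike sediment, though, your upper cells may have come from below, since epithelia can eject cells after entry. Before discounting them, see whether undosed inserts carry as many, whether earlier samples show positives within the sheet, and whether apical washes contain shed green cells.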